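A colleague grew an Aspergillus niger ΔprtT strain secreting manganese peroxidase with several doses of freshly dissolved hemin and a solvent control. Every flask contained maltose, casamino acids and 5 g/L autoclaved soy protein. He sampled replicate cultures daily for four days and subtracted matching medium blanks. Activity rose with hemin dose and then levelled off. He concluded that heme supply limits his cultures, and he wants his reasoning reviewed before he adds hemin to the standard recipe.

His reading is sound, and he can go ahead. A claim of heme limitation is doubtful when it rests on hemoglobin, which delivers protein along with heme, especially if weakly acting albumin is the only protein control. Here an effective dose of soy was already in every flask, and hemin was the only thing varied. Extra protein therefore cannot explain the rise. The solvent control and blanks also cover effects of the vehicle and background signal from hemin.

He should choose the dose in the ordinary way. That means plotting corrected activity against hemin concentration for the intended harvest day, showing the spread among replicates, and taking the lowest concentration on the plateau. The recipe should retain the soy and specify freshly prepared hemin, since those are the conditions he tested. Engineering heme supply is also a reasonable next project.

The response to hemin is inconsistent across laboratories, so he should confirm the gain in his first routine batch and whenever he changes strain or medium. He needs no further protein controls for this decision.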